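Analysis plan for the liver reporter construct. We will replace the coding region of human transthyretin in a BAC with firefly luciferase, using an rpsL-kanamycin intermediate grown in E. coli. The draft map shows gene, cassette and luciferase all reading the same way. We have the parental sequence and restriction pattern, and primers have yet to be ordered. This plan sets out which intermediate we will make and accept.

The draft aligns the cassette with transthyretin, the orientation that fails to give stable intermediates at this locus. We will reverse it, joining its kanamycin end to the upstream homology arm and its promoter end downstream. Having its own promoter and being temporary do not ensure that it propagates stably. Acceptance requires both junction PCRs, then the expected pulsed-field digest and streptomycin sensitivity after retransformation and regrowth. Luciferase will keep the gene's direction. Because the evidence covers only this locus, any untested target will get both cassette orientations.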